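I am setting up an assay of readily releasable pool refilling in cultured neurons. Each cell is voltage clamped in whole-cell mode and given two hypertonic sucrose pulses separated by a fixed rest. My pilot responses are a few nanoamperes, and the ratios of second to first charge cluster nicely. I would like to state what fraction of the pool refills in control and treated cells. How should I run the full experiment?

Build the protocol around measuring access resistance before both pulses. Sucrose can raise it, costing the second response driving force, and a consistent artifact still gives tight ratios. It may roughly double within 40 s, although that figure rests on little evidence and needs checking on your rig.

1. Deliver a 5 mV hyperpolarizing step about 100 ms ahead of each pulse. Resistance is the step size divided by the peak capacitive current.

2. Compensate where stable, fix exclusion limits beforehand, and report both resistances and their ratio by group.

3. Compare I × R with the driving force V, using uncompensated resistance. If it is appreciable, recalculate each point as I/(1 − I × R/V), using magnitudes, then subtract the steady state and integrate. This is only a sensitivity analysis.

4. Confirm that the groups have similar resistance changes and amplitudes, since bigger currents lose proportionally more.

Call the outcome relative recovery of sucrose-evoked charge. A true refilled fraction would also require complete depletion and no lingering desensitization or chloride shift.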